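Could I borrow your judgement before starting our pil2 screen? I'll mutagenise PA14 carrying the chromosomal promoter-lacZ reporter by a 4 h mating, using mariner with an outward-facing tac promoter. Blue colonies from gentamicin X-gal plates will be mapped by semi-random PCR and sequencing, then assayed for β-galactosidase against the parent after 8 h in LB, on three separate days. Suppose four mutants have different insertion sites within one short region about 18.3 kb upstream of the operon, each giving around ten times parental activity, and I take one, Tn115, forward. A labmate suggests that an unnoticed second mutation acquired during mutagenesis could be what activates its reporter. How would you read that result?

Let's start with what we measure, which is LacZ activity. PA14 has no appreciable β-galactosidase of its own, so a tenfold rise means more reporter expression. A second mutation, perhaps in the reporter promoter or a repressor, could produce that, and it would persist across all three assay days.

But suppose the insertions did nothing. We would then expect our blue colonies to carry transposons scattered around a 6.5 Mb genome. Instead we have four in one short region, and their different sites show that they aren't siblings. Each would need its own activating mutation plus a coincidental insertion there. Even for Tn115 alone, we would be invoking a rare event to explain a phenotype that its three neighbours already share.

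Could tac simply be transcribing through to lacZ? It would have to sustain strong transcription across 18.3 kb and any intervening terminators, so an effect on a gene near the insertions is more likely.

We should therefore read this as insertion-dependent activation, with Tn115 a reasonable representative to take forward. The region probably holds a regulator of pil2, either an activator driven by tac or a repressive element that has been disrupted. The positions and orientations of the four insertions will tell us which to pursue first.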